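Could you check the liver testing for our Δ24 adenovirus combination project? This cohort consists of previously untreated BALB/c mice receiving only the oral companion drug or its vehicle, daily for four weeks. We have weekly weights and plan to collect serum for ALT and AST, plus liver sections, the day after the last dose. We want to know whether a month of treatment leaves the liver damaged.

Keep your terminal collection, and compare enzymes and histology between drug and vehicle groups. Paired bleeds at about 12 and 48–72 hours matter after intravenous adenovirus, when capsid-associated Kupffer cell death can produce a brief early rise and viral gene expression can bring later injury. Your mice receive no virus, so neither cause is present, and end-of-treatment sampling answers your question. When you add intravenous Δ24, use both bleeds and check their timing in a pilot, since the pattern varies between laboratories.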